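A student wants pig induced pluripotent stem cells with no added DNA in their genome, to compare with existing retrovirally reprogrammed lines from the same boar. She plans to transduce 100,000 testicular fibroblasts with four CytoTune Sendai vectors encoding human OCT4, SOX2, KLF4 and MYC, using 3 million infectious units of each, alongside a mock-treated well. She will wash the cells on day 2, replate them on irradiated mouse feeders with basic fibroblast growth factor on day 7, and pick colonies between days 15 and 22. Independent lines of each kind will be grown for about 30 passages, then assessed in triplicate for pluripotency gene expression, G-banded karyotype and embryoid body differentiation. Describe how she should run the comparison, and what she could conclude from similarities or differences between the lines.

Let's first ask whether Sendai could leave DNA in the genome. It is an RNA virus that replicates in the cytoplasm, with no DNA stage, reverse transcriptase or integrase. Insertion would need a freak capture by host machinery, far too rare to affect a set of independent lines. Genomic PCR for the human transgenes, with retroviral lines as positive controls, provides a simple confirmation.

Persistence as RNA is more plausible. Pig reprogrammed cells often depend on continued factor expression, so passaging may favour cells that retain the vector. That wouldn't defeat her goal of having no added DNA, but we need to measure it before calling the lines factor-independent. Retroviral transgenes may likewise remain active.

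So we can go ahead, growing several independent lines of each kind with the same feeders, medium and passaging, and treating the line as the unit of comparison. At early and late matched passages, we test for Sendai RNA and retroviral transcripts, and use pig-specific primers for endogenous pluripotency genes. We karyotype the parental fibroblasts as well as the lines, and assess all three germ layers in embryoid bodies.

Similar results would show that she can obtain comparable cells, by these assays, without integration. Consistent differences would be associated with the reprogramming method in this boar, but could reflect factor dose, persistence or culture history as well as insertion. She can reasonably describe the Sendai lines as integration-free, and as transgene-free only if the vector RNA has also disappeared.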